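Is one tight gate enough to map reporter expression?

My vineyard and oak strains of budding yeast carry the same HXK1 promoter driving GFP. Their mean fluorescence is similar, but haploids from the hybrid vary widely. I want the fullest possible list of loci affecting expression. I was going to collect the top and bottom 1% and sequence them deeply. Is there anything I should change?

Best answer: Add two meioses before you sort. Similar parents with varied offspring probably carry both increasing and decreasing alleles. Where these sit together, even a tight gate sees mainly their sum. In theory, equal and opposite alleles that recombine 5% of the time show a tenth of their effect after one meiosis and nearly a fifth after three.

Isolate your spores, mate them at random, and sporulate the diploids. Repeat that cycle, with large populations and no selection throughout. From over a million haploids of one mating type, collect about 100,000 per 5% tail of size-corrected GFP. Two further sorts help with small effects, but sacrifice them before sacrificing a meiosis.

Sequence the tails, plus controls from before and after a sort that ignores GFP. Compute G = 2Σ O ln(O/E) from observed and expected allele-by-pool counts, sign it by the frequency difference, and tricube-smooth over 40 kb. Call maxima and minima, estimating false discoveries as control peaks divided by experimental peaks.

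Labs have had mixed results, so check the gain against a saved sample of your current haploids.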